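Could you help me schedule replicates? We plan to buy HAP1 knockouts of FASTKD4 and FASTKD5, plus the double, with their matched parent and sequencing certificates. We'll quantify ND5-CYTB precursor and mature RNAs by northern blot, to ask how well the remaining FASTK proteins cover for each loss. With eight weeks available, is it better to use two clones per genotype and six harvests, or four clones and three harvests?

Either design draws every sample from one parent, whose set of working family members is assumed. Replication reveals variation between clones and harvests, but a gap that they all inherit passes unnoticed.

Here the possible gap is FASTKD2. Wild-type HAP1 can lack it while expressing the other five, so your singles could be missing two members and your double three. If their functions overlap, you would understate compensation, with convincingly small error bars. Findings vary among laboratories, and the size of any bias is unknown.

I'd favour four clones and three harvests, but get the parent first and give week one to it, because the result decides how many lines you need. Test all six members by RT-PCR and immunoblot, including enriched mitochondria and a mitochondrial loading control. Run 143B alongside, so that a blank FASTKD2 lane can be told from a failed assay.

If FASTKD2 is absent, report that and confine your compensation claims to the expressed members. To learn what each deletion does alone, allow time to restore FASTKD2 in both parent and knockouts.

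Then reserve a week before the harvests to blot the family in every clone. Losing FASTKD5 can lower FASTKD3, MRPP1 and ELAC2, so include those processing factors, and watch for increases as well.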